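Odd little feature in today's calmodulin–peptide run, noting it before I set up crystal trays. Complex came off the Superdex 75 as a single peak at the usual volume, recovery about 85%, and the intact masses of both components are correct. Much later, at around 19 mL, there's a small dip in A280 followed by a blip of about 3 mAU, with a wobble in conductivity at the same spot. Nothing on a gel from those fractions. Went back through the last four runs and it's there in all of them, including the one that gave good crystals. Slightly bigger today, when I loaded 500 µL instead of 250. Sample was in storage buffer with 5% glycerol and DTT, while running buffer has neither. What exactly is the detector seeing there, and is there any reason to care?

This is the sample buffer coming off the column, and I have no reason to care about it for the trays. On a 24 mL Superdex 75, about 19 mL is where molecules small enough to enter all the pores emerge, so the glycerol, DTT and salts I injected arrive there, well after the complex.

The detectors are seeing three things:

- The dip is most likely a refractive index effect. As the glycerol band passes through the flow cell, it bends the light and changes how much reaches the detector, which registers as a change in A280.
- The blip is probably the other edge of that disturbance, plus some real absorbance from oxidised DTT, which absorbs at 280 nm far more than the reduced form does.
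- The conductivity wobble comes from the salt mismatch between the two buffers, along with glycerol slightly lowering ion mobility.

The rest fits too. Doubling the injection doubled the amount of storage buffer, so the feature grew. The gel is blank, and the same feature was in the run that gave good crystals. A little free peptide could also elute late and escape a gel, but I don't need it to explain this trace. A single peak at the usual volume, 85% recovery and correct masses all say that the complex is fine.

If I ever want proof, I can inject 500 µL of storage buffer alone and look for the same pattern, ideally from the same bottle because DTT oxidises with age. That isn't worth delaying the trays for.

The complex is now in running buffer, so the glycerol and DTT have been left behind, just as they were for the successful batch. I'll pool the main peak, concentrate to the same value as last time, spin for 10 minutes and set up around the condition that worked, keeping today's trace as a reference for what normal looks like.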